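Chloroplasts and mitochondria carry ribosomal genes resembling those of bacteria. In plant extracts these are so plentiful that, even with selective primers and size selection, the fraction slipping through can swamp the bacterial sequences being sought.

Octyne, added to sediment to stop bacterial ammonia oxidation, can leave much of it running, possibly because sediment adsorbs the inhibitor. Archaea then receive credit for bacterial work. In each case, something supposedly excluded still contributes.

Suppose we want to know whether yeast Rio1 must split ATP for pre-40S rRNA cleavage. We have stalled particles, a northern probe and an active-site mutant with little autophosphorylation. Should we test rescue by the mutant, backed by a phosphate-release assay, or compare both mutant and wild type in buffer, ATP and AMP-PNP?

The first option trusts another block that may leak, and leftover activity gets attributed elsewhere.

| Block | Remainder | Credited to |
|---|---|---|
| Selective primers | Organelle product | Bacteria, until sequencing reveals host reads |
| Octyne | Bacterial oxidation | Archaea |
| Mutation | Perhaps one turnover per particle | Noncatalytic function |

Unlike those leaks, this one might leave nothing in solution. Human kinase-dead RIOK1 D324A apparently splits ATP, then sits on matured 40S subunits holding ADP and a phospho-aspartate. Suspect this in yeast: phosphate release could read blank, and rescue would not show catalysis to be dispensable.

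Choose the second option, starting with 1 mM nucleotide for an hour. Stimulation over buffer by non-hydrolysable AMP-PNP would suggest that binding suffices. Treat failure as inconclusive, since analogues can mimic ATP poorly.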